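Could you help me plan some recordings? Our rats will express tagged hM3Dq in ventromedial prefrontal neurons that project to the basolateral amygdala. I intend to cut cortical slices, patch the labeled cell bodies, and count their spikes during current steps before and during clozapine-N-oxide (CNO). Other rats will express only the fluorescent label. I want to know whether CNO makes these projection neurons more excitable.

Your standard design will answer that. The time to worry is when hM3Dq is meant to boost output from axon terminals. In amygdala slices, CNO can depress transmission from this very projection, although labs get differing results and anyone attempting it should check the direction locally. You are counting the cortical cells' own spikes, so release in the amygdala cannot affect your readout. Exciting cell bodies with hM3Dq is sound.

1. Patch a labeled neuron in current clamp and let it stabilize.
2. Measure resting potential, input resistance, and spike counts over a fixed series of depolarizing steps.
3. Wash in CNO and repeat the same series.
4. Treat neurons from the label-only rats identically, mixing the groups across recording days.
5. Subtract each cell's baseline spike count from its count in CNO at every step, and compare groups, accounting for cells that come from the same rat.

Go ahead as planned, and take extra firing specific to the hM3Dq neurons as increased excitability.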